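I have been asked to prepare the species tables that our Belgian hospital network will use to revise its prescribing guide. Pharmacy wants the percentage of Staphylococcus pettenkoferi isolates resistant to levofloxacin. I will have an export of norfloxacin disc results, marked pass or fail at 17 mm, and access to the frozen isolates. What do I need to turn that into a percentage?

I cannot count the passes as nonresistant. Levofloxacin-resistant S. pettenkoferi can pass this screen, and every such miss would pull my percentage down and make the drug look better to pharmacy. Retesting only the smaller zones is not a validated shortcut. I need a levofloxacin minimum inhibitory concentration for each isolate, whatever its disc result. I will revive the whole set, run broth microdilution, and give pharmacy the number with values above 1 mg/L divided by the number tested, multiplied by 100.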